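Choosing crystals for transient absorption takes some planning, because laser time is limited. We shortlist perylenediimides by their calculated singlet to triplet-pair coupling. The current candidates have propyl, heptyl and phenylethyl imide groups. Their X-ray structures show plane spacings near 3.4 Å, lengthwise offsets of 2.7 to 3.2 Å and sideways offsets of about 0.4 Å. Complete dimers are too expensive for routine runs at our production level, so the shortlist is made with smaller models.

1. Find any chain atoms near the partner's aromatic core before trimming. These offsets favour such contacts, which can change the coupling up to about twofold even though excitation energies hardly move.
2. Cut beyond the contacting atoms, leaving ethyl or longer. Hydrogen and methyl both remove the contact, so agreement between them is no reassurance.
3. Preserve the crystal's offsets, spacing and chain orientation. A cap rotated away from the neighbour no longer represents the contact.
4. Include both charge-transfer configurations in the initial and final states, and examine both excitons. Mixing typically increases the coupling about tenfold, and the dark exciton may couple more strongly.
5. Run each contacting dimer in trimmed and complete form at one cheaper level, extending the cap until the couplings match. Ethyl is only a lightly tested minimum. Never borrow a correction from another crystal, because the error can have either sign.
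6. Use the validated models for production, and drop a candidate only when it trails by clearly more than the truncation error. Smaller gaps may come from the trimming itself.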